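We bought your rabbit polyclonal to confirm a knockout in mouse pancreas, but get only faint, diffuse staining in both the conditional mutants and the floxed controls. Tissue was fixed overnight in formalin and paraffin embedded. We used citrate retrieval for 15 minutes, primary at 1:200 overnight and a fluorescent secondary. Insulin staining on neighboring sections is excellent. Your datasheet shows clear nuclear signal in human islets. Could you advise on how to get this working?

The likeliest fixable cause is insufficient antigen retrieval, although the antibody may also recognize the mouse protein poorly, since our human islet image does not establish mouse reactivity. Until the floxed controls show nuclear signal, the staining cannot tell you whether the knockout worked. Insulin is so abundant that it stains well under conditions that miss a nuclear protein.

Using freshly cut control sections, compare citrate at pH 6 with 10 mM Tris, 1 mM EDTA at pH 9. Heat for 20 to 30 minutes at 95 to 100 °C, or about 5 minutes at full pressure in a pressure cooker, then cool for 30 minutes in the buffer. Permeabilize with 0.2% Triton X-100 for 10 minutes, block with 5% serum from the secondary's host, and try the primary at 1:50, 1:200 and 1:800 overnight at 4 °C.

Include a section without primary. If it looks the same, the diffuse signal is autofluorescence or secondary background. A far-red secondary avoids much of the autofluorescence in pancreas. If nuclear signal appears but stays weak, use an HRP polymer with DAB or tyramide after a peroxidase block, and titrate the primary again.

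The quickest way to separate technique from species reactivity is to include human and wild-type mouse pancreas in that run. If human islets stain and wild-type mouse islets do not, suspect poor cross-reactivity or low expression in mouse at that age. We can help check how well the immunogen is conserved. If neither stains and your secondary works with another rabbit primary, please send us the lot number and images so we can investigate the vial. If wild type stains but identically processed, age-matched floxed controls do not, suspect the floxed allele. Even intronic loxP sites can sometimes reduce protein without Cre, and qPCR may miss this.

Should all mouse tissue remain negative, try lightly fixed frozen sections or an antibody validated on mouse knockout tissue. You can also confirm deletion by RT-qPCR on isolated islets, with one primer in the floxed exon. Check where the immunogen lies relative to your deletion, too, because a truncated protein could still stain in a true mutant.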